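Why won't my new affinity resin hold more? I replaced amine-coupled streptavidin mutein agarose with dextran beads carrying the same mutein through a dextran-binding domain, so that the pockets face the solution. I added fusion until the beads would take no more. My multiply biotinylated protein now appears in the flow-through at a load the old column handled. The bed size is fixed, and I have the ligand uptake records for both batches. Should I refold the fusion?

Best answer: Check those uptake records before refolding anything. Perfectly active fusion can behave this way, because saturated beads may still carry few molecules. Threefold less ligand outweighs one and a half times as much binding per ligand, leaving about half the capacity.

Divide each resin's retained mg/ml by the assembled tetramer's mass in kDa, including all fused domains, and multiply by 1,000. That gives nmol/ml. Milligrams alone make the heavier fusion look better stocked than it is.

Now multiply by targets bound per tetramer. For a bulky protein, start with 1.0 for amine coupling and 1.5 for the fusion. Multiply by target kDa ÷ 1,000 and by bed volume to obtain milligrams per column. Use whichever column holds more, and load about 80% of that amount.

Those starting values rest on limited evidence, and sparse coupling or another support could reverse the order. Confirm by overloading, waiting 30 minutes, and subtracting flow-through and wash protein from the input. Check how much elutes, too. The fusion's dependable attraction is quick preparation from crude extract.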